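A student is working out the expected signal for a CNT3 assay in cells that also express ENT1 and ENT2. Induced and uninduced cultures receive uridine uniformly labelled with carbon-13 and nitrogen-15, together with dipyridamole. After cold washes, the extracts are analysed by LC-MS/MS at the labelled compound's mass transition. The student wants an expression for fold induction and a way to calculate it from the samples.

Let B be background uptake, T the addition from CNT3, and E any native nucleoside detected. The ratio is then 1 + T/(B + E). With unlabelled uridine, dipyridamole can shrink this ratio, possibly by trapping native uridine and increasing E. Here the instrument selects heavy uridine, which the cells do not make, so E is effectively zero and the ratio becomes 1 + T/B. Blocking equilibrative transport should lower B and help retain T. Keep the dipyridamole, normalise labelled uridine to protein, and divide the induced value by the uninduced value.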